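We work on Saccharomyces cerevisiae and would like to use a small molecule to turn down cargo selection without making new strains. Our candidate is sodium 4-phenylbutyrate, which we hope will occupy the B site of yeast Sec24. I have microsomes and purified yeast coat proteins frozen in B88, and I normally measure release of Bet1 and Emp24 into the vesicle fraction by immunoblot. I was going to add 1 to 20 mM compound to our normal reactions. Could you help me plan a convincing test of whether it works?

Begin by replacing the anion. B88 brings about 160 mM acetate, a small carboxylate that can lodge among the B-site arginines. It could crowd out a millimolar ligand, so a negative result in your normal reactions would be hard to interpret.

Substitute KCl and MgCl2 for the two acetate salts. Wash the thawed microsomes and resuspend them in that buffer, and desalt the coat proteins into chloride so that they do not carry acetate back in. Use NaCl to bring every tube to the same sodium concentration.

The established chloride recipe is 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, but it is meant for permeabilized mammalian cells. Keep your sorbitol initially, and confirm that yeast microsomes still bud in a coat-dependent way.

Then titrate the compound beside a B-site mutant coat. Divide each cargo's treated/control ratio by the average ratio of several cargoes that do not use this site in yeast.

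The degree of acetate competition is uncertain, so include acetate reactions of matching ionic strength, with and without compound, to measure it yourself.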